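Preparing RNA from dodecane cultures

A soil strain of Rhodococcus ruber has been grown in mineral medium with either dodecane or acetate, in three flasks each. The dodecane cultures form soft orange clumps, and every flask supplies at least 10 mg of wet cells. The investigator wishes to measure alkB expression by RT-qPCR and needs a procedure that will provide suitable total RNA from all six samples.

Rhodococcus cells, despite their mycolic acid layer, are reliably lysed by lysozyme when the dose is high enough. Short treatments at ordinary concentrations can fail, which encourages a resort to steel beads. These seldom deliver intact RNA, probably because they shear it, and harder beating is no remedy.

1. Remove all medium from 10 mg of cells. Soft alkane clumps need no washing.
2. Suspend the pellet in 100 µL of lysozyme at 40 mg/mL and incubate for 60 minutes at 37 °C. SDS is unnecessary and should be omitted.
3. Continue with a silica column kit, beginning at its lysis buffer. TRIzol is not a workable substitute.
4. Digest residual DNA with DNase, and verify its removal in reactions lacking reverse transcriptase.

Expect a few hundred nanograms per microlitre in 50 µL. A260/280 should exceed 1.8 and A260/230 should reach 2.0. Reject samples that smear on a gel or have a 23S:16S ratio of 1 or less. Strong induction remains detectable, but the incubation's effect on transcripts is unmeasured, so subtle differences require a check against cells stabilized at collection.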